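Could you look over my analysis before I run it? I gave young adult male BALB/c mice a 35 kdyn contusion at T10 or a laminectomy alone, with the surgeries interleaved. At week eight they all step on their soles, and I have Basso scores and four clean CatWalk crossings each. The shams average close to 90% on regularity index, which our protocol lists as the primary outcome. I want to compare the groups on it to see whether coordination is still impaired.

Go ahead with regularity index. It becomes a poor choice when uninjured animals already step so irregularly that a mild lesion adds little. That happens in A/J mice, whose healthy baseline is around 50%, and for them I would lead with girdle support. Your mice are BALB/c and your shams are near 90%, which leaves plenty of room to see a decline.

Average the four crossings to get one value per mouse. Compare the injured group with your laminectomy group using a two-sided test, such as Welch's t-test if the distributions are reasonable, and report the difference with its confidence interval. As in any gait analysis, look at walking speed and check whether adjusting for it changes the conclusion. Present the Basso scores alongside. Print position and diagonal support would be sensible secondary outcomes, labeled as such.

If the injured mice have clearly lower regularity, you can read that as a lasting coordination deficit. Nothing you describe calls for changing the protocol.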